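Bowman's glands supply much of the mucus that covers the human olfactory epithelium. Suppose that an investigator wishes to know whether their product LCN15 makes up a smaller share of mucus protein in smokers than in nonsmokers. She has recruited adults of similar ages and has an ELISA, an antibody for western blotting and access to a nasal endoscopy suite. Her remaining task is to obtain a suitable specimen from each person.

The preferred specimen is a head-down lavage. Ask the subject to kneel with the forehead on the floor, and run 1 mL of saline at 37°C into one nostril. After one minute, have the subject stand, and collect what drains. Freeze it immediately in liquid nitrogen for storage at −80°C.

A sponge inserted into the cleft under direct vision yields far more concentrated protein, yet only about a tenth as much LCN15 per microgram. The probable reason is that saline settles over scattered, recessed olfactory patches, while the sponge mainly meets respiratory mucus. Accurate placement and abundant protein are thus no proof of origin.

Start with 2.5 µg/mL of total protein for ELISA, or about 2 µg per western lane, and refine by serial dilution. Report LCN15 divided by total protein, which cancels the added saline.

Because the method has had little validation, verify the source. Leave a sponge in the nostril for ten minutes, and divide the lavage's LCN15-to-protein ratio by that of this respiratory sample. Expect enrichment of several tens, and examine posture first if it falls short.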